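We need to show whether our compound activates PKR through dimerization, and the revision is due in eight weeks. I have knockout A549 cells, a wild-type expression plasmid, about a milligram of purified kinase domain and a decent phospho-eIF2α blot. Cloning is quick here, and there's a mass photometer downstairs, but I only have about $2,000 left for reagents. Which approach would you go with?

I'd rescue the knockout cells with dimer interface mutants, which fits your budget and tests whether activation requires dimerization, provided they still bind compound and stop dimerizing.

- In weeks 1 and 2, clone R262D and D266R, which break an intermolecular salt bridge, the charge-swapped double mutant, and kinase-dead K296R. Recovery in the double mutant would be strong support, though it may be partial.
- In weeks 3 and 4, establish near-endogenous expression, preferably in inducible lentiviral pools, because both overexpression and transfection can activate PKR. Purify the interface mutants' kinase domains and compare binding with wild type by ITC, since interface mutations can also weaken it.
- In weeks 5 and 6, run three replicate dose responses with empty vector and transfected poly(I:C) controls. Blot for phospho-eIF2α, phospho-T446 and total PKR. If binding is weaker, extend the doses and check engagement by CETSA.

Meanwhile, test dimer formation directly by crosslinking 5 to 10 µM wild-type or mutant kinase domain, with and without compound, using 0.25 to 1 mM BS3 for 30 minutes in HEPES. Check its phosphorylation first, as bacterially expressed PKR is often already phosphorylated and dimerizes more readily. Weaker binding confounds a lost response, and persistent dimers confound a retained one. If no mutant passes both checks, report the requirement as unresolved.

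Give mass photometry one afternoon. It works at tens of nanomolar, where this weak dimer will probably dissociate, so a negative means little. If crosslinking is ambiguous, try sedimentation velocity at a core facility. NanoBiT is worth the money only if reviewers explicitly want association shown in cells.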